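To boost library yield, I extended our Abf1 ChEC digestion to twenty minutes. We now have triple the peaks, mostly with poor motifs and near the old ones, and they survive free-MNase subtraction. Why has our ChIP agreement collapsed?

You've almost certainly overdigested. Abf1's strong sites are cut within seconds, and by twenty minutes the fusion has probably also cut nearby accessible DNA, creating satellite peaks that dilute your ChIP agreement. Free MNase can't cancel such cuts because it isn't concentrated around Abf1 sites.

Go back to about 30 seconds, stopping promptly in EDTA and EGTA. For yield, pool several short digests, use a low-input library prep or add two PCR cycles, and make sure your cleanup retains small fragments.

To confirm, compare the old and new peaks with ChIP separately. The old ones should still agree. Some new ones could be weak binding, but count them only with independent evidence that resolves them from the neighboring strong site. You can salvage locations by keeping peaks present in the short digest, but don't treat their twenty-minute heights as occupancy, since strong sites saturate.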